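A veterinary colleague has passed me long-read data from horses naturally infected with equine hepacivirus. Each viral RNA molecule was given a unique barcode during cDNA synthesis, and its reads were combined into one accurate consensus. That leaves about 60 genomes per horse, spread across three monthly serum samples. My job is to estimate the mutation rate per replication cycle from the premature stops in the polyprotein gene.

The barcodes tell me that two sequences came from different molecules, but those molecules could still owe their stop to one ancestor. Defective genomes can go on replicating, probably by borrowing proteins, so one count per barcode risks inflating my answer. I don't know how often this happens in horses, though a stop returning month after month would point to it.

My real depth is 60 genomes per animal, however many reads there were. That is far too shallow for ordinary copying errors to coincide with any regularity. Host editing could produce coincidences, so my first task is to inspect tryptophan codons for excess G-to-A changes in APOBEC3 contexts. I'll estimate any edited target sites apart, uniting repeats there only where descent is supported.

For the rest, I'll pool each horse's months and treat identical stops within a founder lineage as one event. I'll divide the events by the stop-creating substitutions available across all barcoded genomes, then multiply by three. I'll supply an exact interval and the per-barcode figure, noting that barcodes cannot remove errors made during cDNA synthesis.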